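Leaf hairs that stay pale in a pectin dye seem to have lost their pectin. Yet gently isolated hairs colour within an hour, probably because their undamaged walls admit dye slowly.

Likewise, acid-treated *Staphylococcus aureus* yields fewer identified peptides than cells smashed with beads, possibly because its wall partly survives. In each case, poor access may be passing for low abundance.

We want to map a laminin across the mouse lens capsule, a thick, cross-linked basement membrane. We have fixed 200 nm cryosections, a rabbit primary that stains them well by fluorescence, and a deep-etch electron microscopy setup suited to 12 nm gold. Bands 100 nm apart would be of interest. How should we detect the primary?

Here too, a reagent must work its way into something dense.

| Case | Agent | Suspected obstacle | False impression |
|---|---|---|---|
| Leaf hair | Dye | Intact wall | Little pectin |
| Bacterium | Acid | Tough wall | Fewer proteins |
| Capsule | Gold conjugate | Matrix | Little laminin |

The remedy comes from kidney, where gold secondaries can barely label basement membrane agrin despite clear fluorescence, and an unconjugated bridging antibody helps. For lens, both the problem and the benefit need confirming.

Plan on rabbit primary, unconjugated goat anti-rabbit for a trial two to three hours, and gold anti-goat at about 1:15 for two hours. Block with IgG-free BSA and wash between layers. Run two-layer, no-primary and no-bridge sections alongside. A useful bridge should raise capsule counts while the negative controls stay nearly bare.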